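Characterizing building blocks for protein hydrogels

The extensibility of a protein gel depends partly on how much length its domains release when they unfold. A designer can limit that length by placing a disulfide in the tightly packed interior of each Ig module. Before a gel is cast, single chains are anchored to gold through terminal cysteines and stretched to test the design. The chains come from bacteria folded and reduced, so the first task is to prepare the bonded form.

Interior cysteines generally need a catalyst, since peroxide by itself may leave most of them unpaired for days. Treat protein free of chelators and reductants with 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight. Expect most pairs to close, although reluctant modules may require room temperature instead of refrigeration. The anchoring cysteines oxidize too, so regenerate them with 20 mM TCEP for 30–60 minutes on ice, which well-shielded disulfides withstand, and then purify by size exclusion. Evidence beyond titin is lacking, so compare step lengths before and after treatment, and check for aggregation and mass changes.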